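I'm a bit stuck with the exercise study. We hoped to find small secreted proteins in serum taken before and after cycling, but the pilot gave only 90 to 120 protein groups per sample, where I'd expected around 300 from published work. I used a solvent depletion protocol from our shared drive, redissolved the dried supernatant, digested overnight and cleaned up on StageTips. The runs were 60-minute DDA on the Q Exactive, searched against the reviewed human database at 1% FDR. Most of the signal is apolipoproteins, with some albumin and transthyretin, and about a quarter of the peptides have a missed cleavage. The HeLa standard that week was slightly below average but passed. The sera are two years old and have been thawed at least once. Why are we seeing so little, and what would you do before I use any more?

Your result is about what I'd expect from solvent-depleted serum on a 60-minute DDA run. Apolipoproteins survive the precipitation and dominate the sequencing time. Check whether the published 300 involved fractionation, DIA or totals across samples. The HeLa result and storage history are unlikely to explain the gap.

I'd work through these on spare pooled serum:

- Dynamic range is the main limit. Try six to eight high-pH StageTip fractions, or DIA with a longer gradient if you need one run per sample.
- The dried extract may not be redissolving fully. Use 1% sodium deoxycholate in 100 mM Tris at pH 8.5, heat, reduce and alkylate. After digestion, acidify and spin out the detergent.
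- If the protocol uses acetonitrile, check the diluent and percentage. PBS or other added salt can send small proteins into the pellet, while 50% acetonitrile leaves more albumin in solution. Try plain water and a final 60%.
- Digestion could improve a little, though 25% missed cleavages won't cost two thirds of your proteins. Add Lys-C alongside trypsin, each at 1:50.

The quickest test is to compare the old and revised preparations in triplicate, then fractionate one digest. More identifications with the revised version point to the preparation, while gains only after fractionation point to dynamic range. A tricine gel of pellet and supernatant will show whether you're discarding small proteins, though scarce ones need a blot or a spike recovery check.

Before thawing more study samples, list the proteins you hope to see. IL-6 and many other exercise signals circulate at pg/mL, out of reach even at 300 protein groups, and need an immunoassay panel.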